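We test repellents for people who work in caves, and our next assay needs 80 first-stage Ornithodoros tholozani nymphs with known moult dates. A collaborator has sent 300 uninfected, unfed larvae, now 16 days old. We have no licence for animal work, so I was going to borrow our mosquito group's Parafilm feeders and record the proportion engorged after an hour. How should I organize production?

Feed these larvae by submerging them in blood overnight. They seem too small to attach well to a film, so the mosquito feeders could leave you with hardly any nymphs, whereas immersed larvae generally survive and can drink directly.

Your batch is already within the working age of 14–32 days after hatching. Drop five larvae into each 1.5 mL conical tube containing 100 µL of heparinized bovine blood, at most a week old and PCR-negative for *Borrelia*. Leave the tubes in a 35°C water bath until morning. Remove the blood, give three washes in phosphate-buffered saline, and dry the larvae on tissue.

Keep the fed ones singly in ventilated, escape-proof tubes, in darkness at 25°C and 80% relative humidity. Daily checks will then give you individual moult dates. Any that stayed flat can try again in a week.

The ideal duration is unsettled, so time a few tubes and confirm that they yield nymphs before booking the assay. Effects of immersion on later behaviour are unknown, so rear your repellent and control groups identically.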